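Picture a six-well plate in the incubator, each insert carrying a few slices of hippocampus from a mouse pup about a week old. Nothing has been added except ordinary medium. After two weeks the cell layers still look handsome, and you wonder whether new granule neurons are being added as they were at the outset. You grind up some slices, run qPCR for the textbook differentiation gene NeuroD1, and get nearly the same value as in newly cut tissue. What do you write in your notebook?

Write that NeuroD1 mRNA was unchanged, and stop there. A slice can give you that reading while making only a tenth as many granule cells as it did at first. The gene earned its reputation in the intact brain, and it still deserves it there, but a marker has to prove itself again in a dish. Perhaps cultured neurons leave it switched on as they mature. That remains a guess.

So what should you measure? Your first choice is DCX. Your second is Hes5, which reports the Notch activity that sustains stem cells. In untreated cultures, both follow neurogenesis downward.

Start the clock at the chopper, because the first three days contain much of the fall. Save tissue then, and at about one, three, seven and fifteen days, with four to six slices to a sample. Target Ct minus reference Ct gives you ΔCt. Subtract the average day 0 ΔCt, call that difference x, and 100 × 2^−x is your percentage of baseline. Look for roughly half at three days and around a quarter later on. Notice that a quarter is more than a tenth, so these are not birth rates. They are also thinly documented, and your conditions may differ.

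That is why you count cells too. Expose companion slices to BrdU for 48 hours, beginning on either day 0 or day 7, wait another 14 days, and score cells carrying both BrdU and Prox1 per dentate area. A transcript that ignores a drop in those counts is disqualified. Ask also whether age or cell death explains the drop, using fresh tissue of equivalent age and a stain for activated caspase-3.

And once you add a drug, even DCX must prove itself again. Anti-inflammatory agents can set your readouts against each other, so let newborn cell counts decide whether anything was rescued.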